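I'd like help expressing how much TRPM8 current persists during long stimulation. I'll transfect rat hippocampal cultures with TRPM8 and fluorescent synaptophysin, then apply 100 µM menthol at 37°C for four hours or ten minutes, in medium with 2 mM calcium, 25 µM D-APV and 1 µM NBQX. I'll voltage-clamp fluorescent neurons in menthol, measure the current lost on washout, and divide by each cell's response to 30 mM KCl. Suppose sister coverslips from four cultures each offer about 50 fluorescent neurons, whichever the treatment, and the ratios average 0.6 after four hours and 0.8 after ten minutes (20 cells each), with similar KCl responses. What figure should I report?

Menthol admits calcium through TRPM8 as well as depolarizing the cell, and APV and NBQX do not block that route, so four hours could conceivably kill your strongest expressers. To lower the mean by a quarter, though, you would need to lose an appreciable share of them. Even if the lost cells had twice the average current, about a fifth would have to disappear. You find about 50 fluorescent neurons under either treatment, and similar KCl responses argue against a generally sick population, so selective death is an unlikely explanation. Those responses also show that the denominator is not creating the difference.

Menthol can also evaporate or enter plastic during a warm incubation. However, you measure both groups in menthol, so with the same recording solution and temperature, they receive the same test stimulus. Modest loss during incubation would only soften the conditioning dose.

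The bath calcium also supports TRPM8 desensitization, much of which occurs within seconds to minutes. Your ten-minute cells have therefore probably already adapted. That defines your reference point without invalidating the comparison.

Report that about 75% of the KCl-normalized menthol current present at ten minutes persists at four hours (0.6 divided by 0.8), a decline of about 25%. Give both ratios and the comparable neuron counts alongside it, and name the ten-minute baseline explicitly, since the fraction of the initial peak remaining was not measured.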